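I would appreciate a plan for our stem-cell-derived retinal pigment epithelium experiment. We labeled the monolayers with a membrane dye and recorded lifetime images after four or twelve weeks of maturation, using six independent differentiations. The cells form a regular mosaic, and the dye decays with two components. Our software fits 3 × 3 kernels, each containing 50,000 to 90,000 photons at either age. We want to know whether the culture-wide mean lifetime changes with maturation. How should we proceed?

Your usual kernel analysis will do this job. The choice between kernels and one fit per cell matters in dim recordings, such as autofluorescence from living retina with a few hundred photons per kernel. There, pooling each cell's photons tends to lengthen the fitted lifetime, possibly by recovering a thinly sampled slow decay. Your kernels contain at least 50,000 photons, so they already sample that decay well, and you have no need to outline every cell.

1. Record the instrument response and verify the setup with a reference dye of known lifetime. Confirm that count rates stayed within the range your detector and electronics handle accurately.
2. Check that labeling, temperature, and acquisition settings matched at the two ages.
3. Mask holes, folds, and debris by the same rules in every image, preferably without knowing the culture's age.
4. Fit two exponentials to each 3 × 3 kernel by maximum likelihood, accounting for background and instrument response. Hold these settings fixed throughout.
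5. Look at reduced χ² and the residuals for signs of systematic misfit.
6. Convert each fit to τm = a₁τ₁ + a₂τ₂, scaling the amplitudes so that a₁ + a₂ = 1.
7. Average within each field and then across fields, producing one value per differentiation at each age.
8. Subtract the four-week value from the twelve-week value for each differentiation. Report the mean of those six differences with a 95% confidence interval, calculated as the mean ± 2.57 × SD/√6 if the differences are roughly normal.

Labs have not all seen the same effects of pooling, so spend a few minutes checking on your own system. Draw around several cells in one field, fit their summed histograms, and compare with the kernel values. With this much light, I expect close agreement, and you can report the maturation result from your ordinary maps.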